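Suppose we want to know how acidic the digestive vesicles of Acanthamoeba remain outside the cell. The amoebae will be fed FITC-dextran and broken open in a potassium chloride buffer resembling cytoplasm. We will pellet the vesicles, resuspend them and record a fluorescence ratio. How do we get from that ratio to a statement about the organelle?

A hasty result could attribute to the organelle a weak gradient that the preparation had created. The ratio reports pH at the moment of reading, so:

measured pH = pH in the cell + rise during isolation − reacidification in the assay.

The middle term depends on handling. Vesicles of Dictyostelium AX2 clump and lose acidity when isolated in more than about 25 mM monovalent ions, although results differ between labs. Whether Acanthamoeba shares this sensitivity has to be tested.

The last term cannot be trusted to cancel the rise. In Dictyostelium, ATP lowers internal pH by only about 0.3 units, and nobody should assume that it repairs salt exposure, since that is unestablished. You must therefore choose the isolation buffer by comparison.

1. Prepare 20 mM HEPES/Tris pH 7.3, 210 mM sucrose, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM dithiothreitol. This yields mildly acidic Dictyostelium vesicles, though it was not chosen through a direct test against high salt.
2. Divide three batches of loaded amoebae between this and your chloride buffer, matching osmolarity, pH and timing.
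3. Break the cells and collect the vesicles by rapid differential centrifugation at 4 °C.
4. Look for clumps, wash, and promptly read both preparations in the low-salt buffer, with and without 1 mM ATP.
5. Give each a control with 2 µM nigericin to collapse the gradient. Convert ratios to pH using separate standards in high potassium with nigericin.

Because the starting cells and assay conditions are shared, a consistent difference arises from the isolation buffer, although it does not reveal how. If neither preparation is more acidic than its control, troubleshoot first. If both are equally dispersed and acidic, keep your buffer. If chloride buffer consistently gives more clumps or higher pH, switch to the sucrose recipe.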